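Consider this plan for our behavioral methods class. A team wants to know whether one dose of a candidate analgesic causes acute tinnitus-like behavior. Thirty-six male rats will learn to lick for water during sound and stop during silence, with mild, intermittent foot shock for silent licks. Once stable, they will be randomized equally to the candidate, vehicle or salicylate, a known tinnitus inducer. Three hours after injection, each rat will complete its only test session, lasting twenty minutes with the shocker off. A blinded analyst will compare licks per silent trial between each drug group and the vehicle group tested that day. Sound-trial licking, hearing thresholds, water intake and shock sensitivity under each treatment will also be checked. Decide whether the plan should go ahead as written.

What bothers me first is that the drug is an analgesic and the behavior is taught with pain. A rat that felt the shock less would lick more in silence, which is exactly how tinnitus is supposed to look. Salicylate is an analgesic too, so the positive control could share the artifact. But when would that happen? Training ends before dosing, and the shocker is off during the only test. No rat ever experiences a drugged shock in the task, so that explanation fails.

Turning the shocker off has its own effect, since it makes the test an extinction session. Licking in silence could creep upward in everyone. Still, intermittent punishment makes the omission hard to notice, twenty minutes is short, and the vehicle group faces the same conditions that day. With only one test, nothing learned under the drug carries forward.

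I should check the direction as well. These rats learn that sound means safe drinking, so a phantom sound should release licking during silence. Hearing loss would instead make real sounds resemble silence and reduce sound-trial licking, and thresholds are being measured. Sedation or nausea could hide a positive result, while thirst could mimic one, but sound-trial licking and water intake should reveal those changes.

Could the candidate simply weaken fear or recall? That remains a risk for any conditioned suppression assay, and these checks would not exclude it completely. I have no stated reason to think this compound does so, though, and the question asks about tinnitus-like behavior. It limits how far I would stretch a positive result without undermining the screen.

Then there is the timing. From what I know of salicylate in rats, its effect is present a few hours after an adequate dose, so it should show whether the assay worked. Twelve animals per group is reasonable for an effect of that order.

I am fairly confident that the design already closes the most dangerous route to a false answer. I would let it go ahead as written.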